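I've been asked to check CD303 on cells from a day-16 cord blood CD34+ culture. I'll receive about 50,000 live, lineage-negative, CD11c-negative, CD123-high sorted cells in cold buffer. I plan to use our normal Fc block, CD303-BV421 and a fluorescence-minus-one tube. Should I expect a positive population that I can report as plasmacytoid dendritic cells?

My control has no test reagent at all, an arrangement that can make generic effects look specific. Empty nanodisks, for instance, can expand mouse blood progenitors, so a buffer control flatters whatever cargo they carry.

For that to give me false positives, the tube must contain cells that hold the antibody while lacking its antigen. In these cultures, those are CD123-intermediate cells, which can stain despite conventional blocking, probably through CD64. But my sample will be CD123-high. That population really expresses CD303, and keeps its staining under the human IgG and Fc blocker combination that nearly clears the intermediate cells.

I expect real positive staining. I'll use the normal block, set the gate as planned and report the positive cells.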